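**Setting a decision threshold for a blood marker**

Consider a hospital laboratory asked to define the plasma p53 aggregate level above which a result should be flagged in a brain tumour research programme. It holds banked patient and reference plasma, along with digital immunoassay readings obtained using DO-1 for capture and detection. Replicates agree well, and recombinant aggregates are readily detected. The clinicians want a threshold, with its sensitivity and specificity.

A threshold is useful only if the underlying measurement separates the populations. Here, reference plasma is likely to read high, probably because native p53 dimers and tetramers bridge two DO-1 antibodies just as aggregates do. Moving the cutoff cannot remove the resulting overlap, so the antibody pair must be settled first.

**Select the detector on plasma.** Take at least ten cases and ten controls with identical collection histories. Using DO-1 beads, compare biotinylated DO-1 with biotinylated PAb240, whose epitope becomes accessible on unfolding. Prefer clear group separation with near-blank controls. PAb240 is the expected choice, although recombinant aggregates favour DO-1.

**Fix the conditions.** Begin with five minutes of bath sonication in ice water, combining 20 µL plasma with 80 µL diluent. Capture takes 30 minutes at 30°C. Detector at 0.3 µg/mL and streptavidin-β-galactosidase at 150 pM follow in turn for ten minutes apiece, with a wash after each stage. Refine concentrations according to dynamic range and signal-to-blank ratio.

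**Establish a stable scale.** Recombinant aggregates are too heterogeneous to serve as anything but positive controls. Attach both PEG-spaced epitope peptides, in equal amounts, to 15 nm carboxylated silica using EDC and sulfo-NHS. Convert readings to particle equivalents through a four-parameter logistic fit with 1/y² weights. The detection limit corresponds to the mean blank plus 2.5 standard deviations.

**Verify the signal.** Separation should persist after normalising to total protein, and extreme values need checking for anti-mouse antibodies. Unfolded monomers may contribute, so perform pull-down and super-resolution imaging with the chosen pair, looking for clusters larger than denatured monomer.

**Set the threshold.** Remeasure the bank, plot the ROC curve and fix a cutoff at the required specificity. Because experience across centres is lacking, estimate its sensitivity and specificity on independent samples. A flag will not distinguish glioblastoma from other brain tumours or indicate a TP53 mutation.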